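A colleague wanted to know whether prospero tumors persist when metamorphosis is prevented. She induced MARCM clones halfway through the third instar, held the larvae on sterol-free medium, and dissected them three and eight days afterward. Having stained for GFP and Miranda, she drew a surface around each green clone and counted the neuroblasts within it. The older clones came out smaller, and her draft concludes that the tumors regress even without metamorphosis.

Regression has not been shown. By eight days, many such neuroblasts are quiescent-like and have lost GFP, although they still express Miranda. Her surfaces would leave them out.

She should discard those surfaces and count every cell in each contiguous cluster of extra Miranda-positive cells, green or otherwise. Normal neuroblasts can be excluded by their solitary positions in age- and diet-matched controls. Because this rule lacks independent lineage validation, she should verify that uninduced animals have no clusters. Only if the Miranda totals also drop should she pursue death or differentiation.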